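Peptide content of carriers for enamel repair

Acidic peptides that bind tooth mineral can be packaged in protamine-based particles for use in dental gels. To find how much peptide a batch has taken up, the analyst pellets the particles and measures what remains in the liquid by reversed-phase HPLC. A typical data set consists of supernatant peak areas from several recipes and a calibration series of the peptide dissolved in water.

Such a calibration can mislead. Where protamine is scarce, some acidic peptide may remain in the instrument and emerge in the following run, even with a stronger gradient. The standards then read low, and uptake is underestimated.

Add 75 µg/mL protamine to every standard and every particle-free supernatant. The mixtures must stay clear, and protamine must elute apart from the peptide. Because this level rests on experience with one peptide, test it: inject the top standard with and without protamine, each followed by a protamine-only blank. The blank after the spiked standard should contain negligible peptide.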